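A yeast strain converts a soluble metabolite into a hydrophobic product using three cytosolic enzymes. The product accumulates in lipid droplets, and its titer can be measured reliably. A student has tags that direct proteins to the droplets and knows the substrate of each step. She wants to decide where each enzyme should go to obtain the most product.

The customary design puts consecutive enzymes together on the droplet, but they appear to compete for its limited area. The full set can produce far less than one well-chosen fusion.

**Which enzyme should she move first?**
She should move the one whose substrate most favors oil, usually the last, and leave the rest cytosolic. When unsure, she can subtract each substrate's solvation free energy in water from that in triacylglycerol, allowing for ionization at cytosolic pH. The most negative value ranks first.

**What belongs in her opening screen?**
She needs the parent, the top enzyme pointing inward, the same enzyme pointing outward, and the first enzyme alone pointing outward. Direction deserves its own test because facing inward may help with an oily substrate, yet can stop production with a water-soluble one.

**When is a second anchor justified?**
It is justified when both fusions help separately and the pair outperforms the better one. Beating the parent is insufficient. Experience across labs is mixed, with some pairs losing nothing, so she must measure this for her own pathway.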